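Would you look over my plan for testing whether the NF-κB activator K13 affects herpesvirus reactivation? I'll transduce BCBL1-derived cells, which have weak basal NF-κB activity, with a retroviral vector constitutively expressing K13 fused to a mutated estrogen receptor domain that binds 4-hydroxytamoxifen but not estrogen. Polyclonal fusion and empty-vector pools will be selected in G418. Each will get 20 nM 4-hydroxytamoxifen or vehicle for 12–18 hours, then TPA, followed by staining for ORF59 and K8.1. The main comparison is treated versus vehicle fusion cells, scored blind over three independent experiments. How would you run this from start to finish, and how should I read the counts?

The ER domain keeps K13 largely inactive until 4-hydroxytamoxifen binds, so one pool provides both off and on states with identical integration sites.

Select until untransduced cells die, then confirm fusion expression and drug-dependent NF-κB activation. Pretreat all four groups at equal density, add TPA, and keep uninduced wells. Stain ORF59 at about 48 hours and K8.1 at 72–96, scoring several hundred cells per condition alongside viability.

Any leakiness would tend to shrink your difference, and comparing the two vehicle groups would reveal it. Fewer positives in treated fusion cells, with vector counts unchanged, means K13 suppresses reactivation, while more means it promotes it. A fall in K8.1 alone suggests a later block.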